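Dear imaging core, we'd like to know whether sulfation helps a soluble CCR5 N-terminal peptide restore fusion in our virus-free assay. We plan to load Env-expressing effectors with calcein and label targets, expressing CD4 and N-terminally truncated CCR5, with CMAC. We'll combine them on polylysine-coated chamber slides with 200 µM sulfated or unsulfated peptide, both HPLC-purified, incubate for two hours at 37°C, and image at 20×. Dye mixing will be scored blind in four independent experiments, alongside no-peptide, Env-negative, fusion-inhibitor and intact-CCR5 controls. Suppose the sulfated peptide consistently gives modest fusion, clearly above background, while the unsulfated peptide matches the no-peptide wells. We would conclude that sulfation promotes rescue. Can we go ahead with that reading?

A cell scored as fused is one in which calcein and CMAC appear to share a compartment, so it is worth asking how that could happen without rescue. At 20×, overlapping cells can look double-positive, and calcein can pass through gap junctions. Neither should require Env-driven membrane fusion, so your Env-negative and fusion-inhibitor controls measure that background. Leaked calcein is charged and re-enters cells poorly, while CMAC is largely retained as thiol conjugates. Residual activity of the truncated receptor, or an endogenous coreceptor, would appear in the no-peptide wells.

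The peptide concentration is high enough to make one consider toxicity or aggregation. However, a soluble fragment lacks the high local concentration of a tethered N-terminus, so needing 200 µM is plausible. Both preparations are purified, and the unsulfated peptide controls for general effects of the sequence at that dose. Membrane damage would mainly release calcein, while mere clumping should persist when fusion is inhibited. A signal clearly above those controls is hard to explain in either way.

The more negatively charged sulfated peptide could bind polylysine, but that would tend to lower its free concentration and weaken rescue. It could also compete with intact CCR5 for gp120, but your test cells lack the N-terminus it would compete with. Supplying the missing sulfotyrosine contacts while the truncated receptor provides its extracellular loops is mechanistically reasonable, and modest fusion is what I would expect from that arrangement. If sulfation made no difference, the two peptides should behave alike.

Yes, provided the controls behave as expected, I would go ahead with that reading without changes. I am fairly confident it would support sulfation promoting rescue under these conditions. The remaining risk is that the unsulfated peptide has activity below your detection limit, which your wording already allows for.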